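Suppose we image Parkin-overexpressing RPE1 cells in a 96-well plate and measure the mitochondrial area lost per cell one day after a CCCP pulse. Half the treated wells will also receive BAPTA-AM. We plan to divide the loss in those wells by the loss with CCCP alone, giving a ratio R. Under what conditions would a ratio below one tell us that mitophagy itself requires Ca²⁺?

As a rough sketch, write clearance as S × F, where S covers the steps specific to mitochondria and F is general autophagic flux. Then:

R ≈ (S with chelator / S without) × (F with chelator / F without).

R reflects S alone only when the second factor is near one. At 10 µM BAPTA-AM, flux in these cells falls markedly, so a low R cannot be assigned to S. The sketch is too crude to divide the block between the two.

At 5 µM, flux is not detectably changed and clearance still falls, though less. For another dose, estimate F first as the rise in lipidated LC3 caused by 200 nM bafilomycin A1, with and without CCCP. Require a clear rise in vehicle and a matching one with chelator. Small losses can escape this test.

Nothing in the equation identifies Ca²⁺ as the cause, and an off-target action could give the same R. We should therefore measure R at 5 µM, then test the Ca²⁺ requirement by silencing all three IP3 receptors, with a separate flux control.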